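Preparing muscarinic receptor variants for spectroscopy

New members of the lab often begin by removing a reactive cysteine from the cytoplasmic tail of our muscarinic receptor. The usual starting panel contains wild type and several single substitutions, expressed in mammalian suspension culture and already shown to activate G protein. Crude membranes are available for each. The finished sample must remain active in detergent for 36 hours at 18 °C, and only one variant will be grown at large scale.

Most people would heat the membranes and purify only the toughest variant. That shortcut can mislead in both directions. Loss of palmitate may be invisible in membranes but severely destabilizing in detergent, and a substitution that weakens membrane-bound receptor may hardly matter after purification.

1. Purify a little of every functional variant, plus wild type, into the spectroscopy detergent. Hold ligand and cholesteryl hemisuccinate constant so that differences reflect the protein. Small batches suffice, since each G protein activation reaction takes about 20 ng.

2. Heat at 40–42 °C, adjusting until wild-type decay is measurable, and transfer timed aliquots to ice. Calculate A(t)/A(0) from background-subtracted activities to cancel differences in starting amount. A ramp of 1 °C per minute gives a second comparison. These results overrule the membrane ranking.

3. Digest wild type and mutants with trypsin, chymotrypsin or both, and search tandem mass spectra for 238.23 Da added to cysteine. Position and membrane stability cannot assign the site. Omit reduction and alkylation, because reductants can strip palmitate. Acylation is fragile and often incomplete, so finding none does not establish absence.

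4. Spare the acylated cysteine and substitute another. If purified comparisons are impossible, a mapped site is a safer guide than a higher membrane melting temperature.

5. Retain N-terminal glycosylation, since losing it can compound the damage. Measure its contribution with PNGase F and mock treatments of both wild type and the acylation mutant. Short glycans from GnTI-deficient cells may be sufficient.

6. Hold the selected protein at 18 °C for 36 hours and reassay it, because brief heating only approximates the real run. Bacterially expressed receptor, if available, shows the cost of lacking both modifications.

Support comes from one receptor in one detergent system, so the frequency of reversals is unknown. Mutation also confounds palmitate loss with the side-chain change. For projects that end in membranes, rank in membranes.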